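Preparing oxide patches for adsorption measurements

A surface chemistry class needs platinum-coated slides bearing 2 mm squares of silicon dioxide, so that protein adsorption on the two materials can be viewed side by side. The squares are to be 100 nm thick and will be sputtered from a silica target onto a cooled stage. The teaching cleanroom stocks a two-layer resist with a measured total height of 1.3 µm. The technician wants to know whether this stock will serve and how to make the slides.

Resist height should be judged against the coating in the form in which it arrives. A dilute spin-cast dispersion, such as Nafion in isopropanol, arrives as a liquid hundreds of times deeper than its dry residue. It can bury low walls and dry into a continuous film, which is why Nafion liftoff is best started with 15–20 µm resist.

Sputtered oxide has no wet stage. It accumulates as a solid, and a 100 nm layer is never appreciably thicker than 100 nm. The conventional allowance of resist several times the film thickness therefore applies. At thirteen times the film, the stocked resist will serve.

The slides are made as follows.

1. Clean and dry the platinum surface.
2. Coat and bake both resist layers according to the supplier's instructions. Make sure that the lower layer is comfortably thicker than the oxide, for which a few hundred nanometres is sufficient.
3. Expose the squares and develop until the lower layer has receded slightly beneath the upper one. Check this overhang under a microscope.
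4. Remove residue from the openings with a short oxygen plasma treatment.
5. Sputter 100 nm of oxide at a calibrated rate, with the stage cooling on so that the resist neither flows nor hardens.
6. Immerse the slides in a remover suited to both layers, and agitate gently until the surplus oxide floats away.
7. Rinse and dry the slides, then measure the step height and examine the edges of several squares.

The feature that most affects the result is the overhang. Sputtered material arrives from a range of angles and can coat exposed sidewalls, leaving thin upright fences after stripping. Process one slide first to check for these. If they occur, adjust the undercut or make the deposition more directional, and then run the remaining slides with the same resist.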